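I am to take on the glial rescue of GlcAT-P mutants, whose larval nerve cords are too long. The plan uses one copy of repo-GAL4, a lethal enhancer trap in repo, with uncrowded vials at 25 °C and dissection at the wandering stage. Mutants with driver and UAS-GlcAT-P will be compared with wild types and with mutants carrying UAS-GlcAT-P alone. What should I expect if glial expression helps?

Leaky expression is the usual worry, but my comparison mutants carry the UAS construct, so that is covered.

What they don't carry is the machinery that turns it on. I would be adding a piece of equipment to one side only, and treating all its consequences as the activity I care about. I remember an inhibitor assay in which an enzyme is fastened to an unstable fluorescent protein. Even a dead enzyme preserves the glow, possibly by sheltering the protein, so attachment gets mistaken for catalysis.

My equipment is an insertion in a gene that controls glial differentiation. The analogy gives me no direction, but in this particular mutant one copy can make the cord nearly 50% longer, maybe through reduced repo dosage. My rescue larvae could thus start well behind their controls. Even with a large benefit, they might only draw level, and I would wrongly write that glial expression does nothing.

The expectation I can defend is that helpful expression will shorten cords relative to mutants with the same driver. I will cross for homozygous mutants with one copy of that chromosome and no rescue construct, matching any reporter. The evidence for the enhancement is thin, so I need its size in our stocks. My result will be that group's mean minus the rescue mean, with a confidence interval, expressed also as a share of its gap from wild type.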